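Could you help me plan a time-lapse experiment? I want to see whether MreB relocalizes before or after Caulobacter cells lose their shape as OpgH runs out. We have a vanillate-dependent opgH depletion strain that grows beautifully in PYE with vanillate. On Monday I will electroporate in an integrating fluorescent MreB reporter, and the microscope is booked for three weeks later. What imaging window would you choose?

Ordinarily you would select the reporter on PYE with vanillate, but that could leave you nothing to film. Adding constructs to this background can fail in PYE however well the parent grows there, possibly because of its low osmolarity. Use M2G minimal medium with 0.5 mM vanillate for the starting culture, recovery, selection and patching, allowing three to five days per plating at 30°C. Once verified, the reporter strain can return to PYE with vanillate. Then film from washout until well past five hours, roughly when bulging appears in PYE.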